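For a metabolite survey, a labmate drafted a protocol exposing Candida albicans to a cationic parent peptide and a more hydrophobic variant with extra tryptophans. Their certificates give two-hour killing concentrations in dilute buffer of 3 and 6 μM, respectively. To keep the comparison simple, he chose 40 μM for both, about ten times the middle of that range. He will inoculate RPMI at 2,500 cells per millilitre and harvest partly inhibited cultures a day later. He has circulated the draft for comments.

Replace the shared 40 μM with a separately measured dose for each peptide, and be prepared for the variant's dose to fall below its certificate value.

The draft allows for salt as though it weakened both peptides equally and nothing else changed. Yet a hydrophobic, tryptophan-rich peptide may be only modestly weakened. Sparse cells, a full day of exposure and an endpoint of inhibition can make up that loss. The variant could therefore shut down growth near 6 μM, leaving no harvest at 40 μM. The parent, although stronger in buffer, could need something like thirty times its certificate value. There may be no concentration that suits both.

I suggest the following revision.

First, check whether each peptide still kills in phosphate-buffered saline. If circular dichroism is available, helicity that increases with salt would support tolerance. The extra tryptophans are suggestive, but the certificates cannot settle this.

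Second, and most importantly, prepare a twofold series of each from about 0.4 to 100 μM. Use RPMI, 2,500 cells per millilitre and 24 hours, and read the concentration at which the XTT signal is 90% below the control.

Third, take a quarter to a half of that concentration, moving along the curve as needed to supply enough material for extraction.

If the schedule rules out this pilot, use 1.5 to 3 μM for the variant, which is a quarter to a half of its buffer value. Use 24 to 45 μM for the parent, which is 8 to 15 times its value. These ranges assume that only the variant tolerates salt, and the evidence behind them is slight.

Finally, grow a dilution plate with the flasks. Before extracting, verify that treated cells multiplied well, though less than controls, and that most exclude a membrane integrity dye. Any later work with heavy inocula, biofilms or plasma will need new dose finding.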